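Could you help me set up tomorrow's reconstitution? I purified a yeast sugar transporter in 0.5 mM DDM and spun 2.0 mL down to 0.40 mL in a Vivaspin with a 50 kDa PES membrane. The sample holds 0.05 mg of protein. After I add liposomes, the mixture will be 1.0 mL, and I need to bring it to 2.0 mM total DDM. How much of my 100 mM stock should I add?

A hasty calculation would put free DDM at 2.5 mM, because its roughly 70 kDa micelles outweigh the cutoff, and you would add only about half the stock you need. Micelle mass does not predict retention. Dilute DDM passes essentially freely through 50 kDa PES, although it accumulates over 50 kDa regenerated cellulose or 30 kDa PES.

Use final = initial × [1 + cf × (n − 1)], where n is the fold concentration and cf runs from zero for free passage to one for complete retention. For your device and starting concentration, take cf as zero. Free DDM remains at 0.5 mM, giving 0.20 µmol. Bound DDM, usually below two grams per gram of protein, adds up to another 0.20 µmol.

The stock volume is (target × mixture volume − amount present) / (stock − target). That gives (2.0 − 0.20 to 0.40) / 98 mL, or 16–18 µL.

The factor rests on limited evidence, so spin buffer identically and assay the feed, retentate and filtrate. Assay your sample too if possible, since fouling may increase retention.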